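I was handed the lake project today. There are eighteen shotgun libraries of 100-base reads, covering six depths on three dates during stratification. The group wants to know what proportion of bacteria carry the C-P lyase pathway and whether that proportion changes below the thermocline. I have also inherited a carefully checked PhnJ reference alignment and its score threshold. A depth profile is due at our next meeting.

The natural first move is to count phnJ, normalize it and draw the profile. But my reads encode only 33 amino acids, and proteins with other jobs could pass that threshold however good the alignment is. If their owners live mostly in deep water, I could draw the gradient backward.

I need witnesses. Carriers also require phnI and phnM, so I'll verify their co-occurrence and copy numbers in genomes, then search for each. For every gene, prevalence is (hits ÷ length ÷ copies per carrier) over the average hits ÷ length of several universal single-copy genes.

Then I have three questions. Are the partner ratios near one, allowing for sampling noise? Do the same lineages supply each gene? Do all three profiles bend the same way? Two out of three won't do, since two genes can share a misleading lineage.

I'll drop lineages lacking a partner, try stricter identity cutoffs, and see whether the estimates converge. I shouldn't presume phnJ is the culprit, because sparse references might undercount another subunit. If a gap survives, my slide shows all three profiles, with the lower, taxonomically credible values marked as provisional.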